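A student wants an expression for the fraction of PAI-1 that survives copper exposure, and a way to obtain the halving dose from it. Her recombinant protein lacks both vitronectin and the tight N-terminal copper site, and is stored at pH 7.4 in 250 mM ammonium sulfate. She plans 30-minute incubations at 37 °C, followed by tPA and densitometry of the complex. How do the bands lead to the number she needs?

Write the band intensity as I(c) = b + A × f(c, s), where b is background, A is the incubated copper-free signal above background, and f is survival at copper dose c and salt concentration s. Then f = [I(c) − b] / [I(0) − b]. Spontaneous loss cancels, but s remains. High ammonium sulfate keeps f near one at moderate doses, even in this variant, so normalising cannot remove the apparent resistance. She should use 100 mM final ammonium sulfate at pH 7.4, confirm that the diluted protein responds, and read the dose where f = 0.5.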